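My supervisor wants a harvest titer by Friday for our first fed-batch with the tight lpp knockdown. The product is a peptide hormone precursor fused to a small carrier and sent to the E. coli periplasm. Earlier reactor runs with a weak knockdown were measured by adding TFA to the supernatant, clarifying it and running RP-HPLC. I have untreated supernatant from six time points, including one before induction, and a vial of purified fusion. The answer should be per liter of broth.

What has changed since the assay last worked? The knockdown is stronger, and that matters. Severe Lpp depletion brings vesicle shedding, and peptide probably trapped inside can be lost during acid cleanup. A nearly flat chromatogram could come from a productive run, even while added standard gives a clear peak.

Friday's figure should come from supernatant heated whole in SDS sample buffer, without filtration or precipitation. I'll separate a few dilutions by Tricine SDS-PAGE, put a standard curve of purified fusion on each gel, and stain with Coomassie. The preinduction lane will reveal host background. Fragments and bands outside the linear range won't count.

Supernatant titer in g/L is band mass in micrograms over microliters of original supernatant in the lane. Multiplying by the broth's liquid volume fraction gives the requested number.

Densitometry is less precise, so I'd like HPLC back, but first both must agree within replicate error at the start, middle and end of production. If a clear band has little matching peak, I'll report the gel value and immunoblot any doubtful band.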